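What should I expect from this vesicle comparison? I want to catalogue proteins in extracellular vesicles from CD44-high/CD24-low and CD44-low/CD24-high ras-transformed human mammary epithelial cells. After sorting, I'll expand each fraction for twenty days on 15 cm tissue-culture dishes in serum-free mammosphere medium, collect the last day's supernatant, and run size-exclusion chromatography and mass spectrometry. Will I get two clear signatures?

Best answer: A supernatant reports on whatever is in the dish at collection, and you're counting on a selective medium, outside its usual format, to keep that unchanged. When a condition enriches cells by eliminating others, it need not preserve the winners' identity, and it is a poor prospect for growing the losers.

In suspension, the losers in mammosphere medium are the non-stem cells. They can die in it on plastic too, while attached stem-like cells can produce epithelial CD44-low/CD24-high cells within two weeks. One preparation could thus be scant and mostly debris. The other could contain epithelial proteins that you would wrongly list as stem-like cargo.

Expand both attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. For reasons still unknown, that can keep both phenotypes for about a month. Other labs have had varying outcomes, so follow CD44 and CD24 weekly in your own cultures.

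Serum brings its own vesicles and proteins, so you'll need to wash the cells and use a separate collection medium for the final day. Don't assume that this brief switch is harmless. Try it on a spare dish of each fraction first, and measure viability and both markers again when you collect.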